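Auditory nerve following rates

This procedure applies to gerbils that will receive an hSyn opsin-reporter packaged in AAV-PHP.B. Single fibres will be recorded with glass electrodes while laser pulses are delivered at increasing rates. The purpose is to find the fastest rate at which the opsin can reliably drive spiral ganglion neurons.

1. Reserve about three working-dose ears for inner hair cell counts. The promoter is no guarantee, since at least one hSyn construct in AAV-PHP.S labels these cells in gerbils. AAV-PHP.B is said to spare them, but the supporting sections show few hair cells. Any light-driven synaptic input could affect following rates.
2. Include an ear from an untreated animal, because vector can travel to the contralateral cochlea.
3. Stain a section from every turn for reporter, calretinin and parvalbumin. These markers let you assess inner hair cells and neurons together, whereas ganglion images leave the question unanswered.
4. Tally all inner hair cells in 30 µm stacks, and mark as positive those above mean non-neural background plus two standard deviations. The total distinguishes unlabelled cells from lost ones.
5. Confirm neuronal labelling, because a failed injection also leaves hair cells dark.
6. With labelled hair cells, report mixed expression and add a deafened control. With labelled neurons and a full, negative row, record sparing for this vector, dose, age and route, and proceed to the rate series.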